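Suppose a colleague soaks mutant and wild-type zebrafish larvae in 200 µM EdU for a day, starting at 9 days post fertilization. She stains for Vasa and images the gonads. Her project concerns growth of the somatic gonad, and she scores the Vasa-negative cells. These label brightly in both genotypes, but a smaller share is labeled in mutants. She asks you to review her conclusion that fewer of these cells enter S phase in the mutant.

Her approach is sound. EdU immersion at this age misleads when unlabeled germ cells are called quiescent because the neighboring soma labeled, since germ cells can multiply without labeling. Results on that differ between labs, so anyone scoring germ cells should first check labeling in ones known to be multiplying. She is scoring somatic cells, however, for which EdU remains suitable, and their signal shows that entry and detection worked. She should compare the labeled fractions with each larva as a replicate and report the somatic difference as planned.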